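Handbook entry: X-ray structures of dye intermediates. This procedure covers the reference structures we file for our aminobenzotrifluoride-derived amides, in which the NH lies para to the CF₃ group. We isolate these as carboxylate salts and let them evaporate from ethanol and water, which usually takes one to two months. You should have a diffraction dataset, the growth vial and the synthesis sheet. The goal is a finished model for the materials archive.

Splitting untidy fluorines over two sites is customary, but it can conceal CF₃ that has hydrolysed to COOH during growth. Evidence for this reaction is limited, so check each batch.

1. Omit the fluorines and calculate a difference map, because restraints impose whatever shape you expect.
2. Inspect the geometry. Two peaks about 123° apart around a planar carbon indicate carboxyl, whereas three peaks or a ring support CF₃.
3. Run negative electrospray on the mother liquor, because conversion lowers the mass by 23.998 Da.
4. Model disorder only if fluorine is supported. Otherwise you may archive the wrong compound.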